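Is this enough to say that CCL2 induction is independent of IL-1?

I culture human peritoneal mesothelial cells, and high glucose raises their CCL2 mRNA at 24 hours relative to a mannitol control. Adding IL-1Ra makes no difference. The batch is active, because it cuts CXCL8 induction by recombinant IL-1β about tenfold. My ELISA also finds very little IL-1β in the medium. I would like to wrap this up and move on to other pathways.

Not yet. You need to show that your IL-1Ra dose stops IL-1β from inducing CCL2 itself. Genes served by one receptor can saturate at widely separated ligand concentrations. If CCL2 is the more sensitive gene, the signal that escapes blockade could hold it at maximum while CXCL8 collapses. The ELISA doesn't settle this, since tens of picograms per milliliter can be enough for a sensitive response.

I don't know which gene is more sensitive in your cells, but you can find out.

1. Make an IL-1β dilution series and read both genes at 24 hours. Continue until CCL2 is back at baseline, below 1 pg/ml if necessary.

2. Work out how much inhibition you need. With competitive antagonist concentration B and dissociation constant K, ligand concentration L behaves like L/(1 + B/K). That value must land near the foot of the CCL2 curve. You can also locate your inhibited CXCL8 value on the CXCL8 curve to see how much IL-1 activity is getting through.

3. Titrate IL-1Ra against enough IL-1β to induce CCL2 fully and cover plausible endogenous exposure. Choose a nontoxic dose that brings CCL2 close to baseline. This step matters most.

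4. Run your mannitol control, high glucose and IL-1β together, each with and without that dose. Unless the IL-1β arm shows CCL2 blockade, say that IL-1Ra did not reduce induction, but sufficient blockade was not demonstrated and a contribution remains possible.

5. Knock down IL-1β as a separate test, measuring its protein in lysate and medium. Bear in mind that a partial knockdown may also leave enough to saturate CCL2.

If glucose still induces CCL2 just as strongly under verified blockade, you have support for independence from the IL-1 receptor under these conditions. If only the knockdown lowers it, consider incomplete blockade, intracellular action or off-target effects.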